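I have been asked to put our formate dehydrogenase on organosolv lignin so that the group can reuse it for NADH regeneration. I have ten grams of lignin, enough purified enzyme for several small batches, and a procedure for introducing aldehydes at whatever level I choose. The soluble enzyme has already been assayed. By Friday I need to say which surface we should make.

My instinct is to use few aldehydes, since multiple bonds can distort a protein. But that habit comes from agarose, whose backbone is inert. Lignin grabs protein unaided, and the bare hydrophobic patches probably do more harm than extra bonds would. Going sparse could cost me most of the attainable activity.

I will therefore start near 1.5 mmol/g of aldehyde. The evidence on density is thin, so I will also make a lower and a higher level, giving each 5 mg protein per gram for the same time. Some carrier gets reduced with sodium borohydride before it meets enzyme. If that still takes up plenty of protein, I have noncovalent adsorption.

Every supernatant may come back empty, so activity per gram of washed solid must decide the winner. I will also divide bound specific activity by free specific activity. If that recovery is poor despite high uptake, and the reduced control binds strongly, I will mask the lignin with polyethyleneimine. I should warn the group that keeping a tenth of the activity would be respectable.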